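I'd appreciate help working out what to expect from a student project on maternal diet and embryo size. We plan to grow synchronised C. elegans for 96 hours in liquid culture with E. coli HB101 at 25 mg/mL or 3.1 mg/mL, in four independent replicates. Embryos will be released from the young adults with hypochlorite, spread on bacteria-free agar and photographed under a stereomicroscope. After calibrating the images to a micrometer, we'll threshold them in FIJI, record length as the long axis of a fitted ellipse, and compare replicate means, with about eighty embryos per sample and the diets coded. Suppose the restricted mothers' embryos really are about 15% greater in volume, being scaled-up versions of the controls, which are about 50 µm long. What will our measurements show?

For objects of the same shape, volume scales with the cube of length. A 15% increase in volume therefore multiplies each linear dimension by the cube root of 1.15, about 1.048, turning a 50 µm embryo into one about 52.4 µm long.

Length could misrepresent size if diet made the eggs longer and narrower. Here, however, the embryos are stipulated to be scaled-up copies, so length tracks volume faithfully. They also tend to lie on their sides on agar, presenting the long axis to the camera. In the real data, the minor axis from the same ellipse fit would confirm the shape at no extra cost.

A second question is whether a stereomicroscope can detect 2.4 µm, which may be only a pixel or two and close to its optical resolution. An ellipse fit uses the whole outline, and a mean can be located much more precisely than a single edge. Assuming a rough standard deviation of 3 to 4 µm, eighty embryos give a standard error of about 0.4 µm per sample. Thresholding would need to displace each edge by about 1.2 µm in one diet alone to erase the difference, which is unlikely with the same lighting and threshold rule.

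The measurements should show restricted mothers' embryos averaging about 52.4 µm against 50 µm for controls, an increase of roughly 5%. Width should also rise by about 5% and projected area by about 10%. Individual lengths will overlap considerably, but the shift should be visible in the replicate means if variation between cultures is around a micrometre or less.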